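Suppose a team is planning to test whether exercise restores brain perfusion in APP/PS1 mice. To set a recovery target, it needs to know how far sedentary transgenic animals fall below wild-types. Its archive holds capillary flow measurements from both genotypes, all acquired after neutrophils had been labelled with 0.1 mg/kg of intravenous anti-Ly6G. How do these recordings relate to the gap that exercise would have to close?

Let untreated flow be M in transgenics and C in controls. The desired deficit is D = 1 − M/C.

A non-depleting label can still free stalled neutrophils, probably by weakening adhesion. Write the resulting fractional flow rises as a in transgenics and w in controls. The archive then contains M(1 + a) and C(1 + w), so its deficit d obeys

1 − d = (1 − D)(1 + a)/(1 + w).

Rearranging gives

D = 1 − (1 − d)(1 + w)/(1 + a).

Thus cancellation requires equal responses, which equal doses do not guarantee. Controls have few stalls, so w should be near zero. Hypothetically, d = 0.12, a = 0.10 and w = 0 give D = 0.20.

The low-dose evidence is narrow and laboratories differ, so measure a and w in this strain instead of borrowing them. Track the same vessels in age-matched mice from before injection through the archived imaging interval, using vehicle controls to remove drift. Propagate all three uncertainties, and compare D with these animals' baseline deficit. Without calibration, treat d as a probable underestimate.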